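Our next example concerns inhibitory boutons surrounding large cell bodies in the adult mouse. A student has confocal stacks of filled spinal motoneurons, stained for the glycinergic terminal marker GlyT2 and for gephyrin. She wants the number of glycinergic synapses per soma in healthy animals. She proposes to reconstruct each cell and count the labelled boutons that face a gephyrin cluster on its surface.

The standard rule pairs a bouton with gephyrin, and its weakness is that any synapse without detectable gephyrin disappears from the count. That matters for parvalbumin baskets on neocortical pyramidal somata, where perhaps a fifth to a third of inhibitory synapses can be missed. There you would confirm contacts with GABA-A receptors and score gephyrin separately, although reports are mixed and you should check your own tissue.

But look at what she is counting. These are glycinergic synapses on spinal motoneurons. Glycine receptors are held at these synapses by binding directly to gephyrin, which forms prominent clusters there. Her marker is the anchor for the very receptors that interest her, so the cortical concern gives her no reason to change plans.

She should go ahead. She identifies GlyT2 boutons touching the soma, follows each through the stack, and counts it once if gephyrin lies on the motoneuron side. She makes the ordinary checks on antibody penetration and chance overlap, then reports counts by cell and animal, with no correction added.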